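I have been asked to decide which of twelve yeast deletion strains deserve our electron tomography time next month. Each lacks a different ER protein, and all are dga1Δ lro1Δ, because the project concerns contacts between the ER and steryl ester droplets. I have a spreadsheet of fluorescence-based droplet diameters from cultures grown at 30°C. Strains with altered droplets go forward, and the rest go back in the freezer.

Normally I would drop whatever resembles the parent, but that could discard even a seipin mutant. At 30°C this background has too few droplets, and too small, to display defects well. I will rebuild the spreadsheet from cultures grown for 24 hours at 37°C, which boosts steryl ester and droplet numbers and makes seipin loss conspicuous. I will add sei1Δ in the same background, check viability and compare size distributions. Nothing gets shelved unless that control stands out and the warmed parent gains droplets. Other genes may respond differently, so exclusions stay provisional.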